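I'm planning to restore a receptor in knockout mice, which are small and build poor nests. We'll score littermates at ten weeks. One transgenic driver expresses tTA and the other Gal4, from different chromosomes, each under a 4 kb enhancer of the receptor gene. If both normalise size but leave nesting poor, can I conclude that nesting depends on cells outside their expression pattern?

Your second experiment reuses a piece of the first. Whenever that happens, an error arising from the reused piece can appear twice and pass for confirmation. Chromatin immunoprecipitation, which locates proteins on DNA with antibodies, has this trouble: separate surveys tend to miss the same sites near gene starts, possibly because the machinery there obstructs capture.

Your reused piece is the enhancer. If it harms nesting, both lines will understate rescue, and you could dismiss the very cells that matter.

So the conclusion would be premature. In flies, a fragment of the gene's own enhancer can disrupt behaviour in otherwise normal animals while allowing full rescue of shape. The evidence is narrow, and for mice it only justifies a check. Score nesting and size in receptor-normal mice carrying each driver without its effector, at the rescue copy number, against non-carrier littermates. Then rescue without that fragment, using an unrelated enhancer that overlaps your cells and is harmless alone. Restored nesting would support action in the new driver's cells.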